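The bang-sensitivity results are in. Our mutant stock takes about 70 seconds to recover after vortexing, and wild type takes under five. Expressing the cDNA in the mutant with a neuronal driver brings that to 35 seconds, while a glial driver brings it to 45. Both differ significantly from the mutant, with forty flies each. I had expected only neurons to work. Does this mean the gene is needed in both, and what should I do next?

Not yet. Rescue shows where supplying the gene helps, while knockdown shows where it's needed. A role in both is plausible, but two partial rescues could also reflect leaky UAS expression, outcrossing or the drivers themselves, since your comparison is with the mutant stock.

I'd work in this order:

1. Repeat with UAS-only and both driver-only controls, all in the mutant background. If UAS alone recovers in about 45 seconds, the glial effect disappears. Judge each rescue against mutants carrying the same driver, because an insertion can ease or worsen the phenotype, mimicking or hiding rescue. For example, repo-GAL4 disrupts the glial gene repo, though that may not affect your mutant. Match age and sex, score blind across three independent crosses, and allow at least a day after CO2.

2. Combine the drivers. Nearly normal recovery would suggest contributions from both cell types. Compare this with stronger neuronal expression, in case dose is the limit.

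3. Knock the gene down with nSyb-GAL4, repo-GAL4 and both, using two independent RNAi lines. Bang sensitivity with each single knockdown, but not in its driver-only control, would show that both cell types need it. If even ubiquitous knockdown does nothing, try tissue-specific CRISPR.

4. Check where it's normally expressed, starting with the Fly Cell Atlas. A secreted protein, or an enzyme acting on a diffusible metabolite, can rescue from cells that never normally make it.

If your neuronal driver was elav-GAL4, use nSyb-GAL4 for the repeat, because elav is also transiently active in embryonic glia.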